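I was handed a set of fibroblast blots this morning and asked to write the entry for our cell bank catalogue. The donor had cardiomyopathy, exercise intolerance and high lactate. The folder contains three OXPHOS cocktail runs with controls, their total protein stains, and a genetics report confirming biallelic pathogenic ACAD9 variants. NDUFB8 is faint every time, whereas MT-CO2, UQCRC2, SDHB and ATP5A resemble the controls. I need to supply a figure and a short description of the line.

Can I take that normal MT-CO2 band at face value? I couldn't if this donor had a mitoribosomal defect, because the band can then persist while complex IV is deficient. In that case I would want a COX4 blot and enzyme activities before describing the loss as selective.

The diagnosis here is ACAD9 deficiency, though. ACAD9 helps assemble complex I and is not part of the translation machinery. The symptoms overlap with mitoribosomal disease, but the reason for distrusting the band is absent, and the blots show what I would expect from this gene. The existing data are enough.

I'll check that the images aren't saturated, correct each band for total protein in its lane, and express it relative to the controls on that blot. The figure will show one representative membrane and the values from all three runs.

My entry will read, "These ACAD9-deficient fibroblasts show reduced NDUFB8 with preserved markers of complexes II to V, consistent with an isolated complex I assembly defect."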